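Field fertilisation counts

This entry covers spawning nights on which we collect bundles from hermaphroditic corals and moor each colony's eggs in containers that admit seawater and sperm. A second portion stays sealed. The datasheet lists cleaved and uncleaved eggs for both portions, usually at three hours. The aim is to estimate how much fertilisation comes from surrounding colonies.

Embryos arise from arriving sperm or, in corals that self, from sperm in the original bundles. A few percent can be entirely selfed despite blank controls, so subtraction is unreliable.

1. Rescore at six hours, because limited evidence suggests selfing can start late.
2. Genotype larvae and adults, allowing mothers as fathers, because only parentage establishes the sperm source.
3. Multiply total fertilisation by the outcrossed fraction to obtain the neighbours' contribution.
4. Without genotypes, report the total as an upper bound, because it could all be selfing.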